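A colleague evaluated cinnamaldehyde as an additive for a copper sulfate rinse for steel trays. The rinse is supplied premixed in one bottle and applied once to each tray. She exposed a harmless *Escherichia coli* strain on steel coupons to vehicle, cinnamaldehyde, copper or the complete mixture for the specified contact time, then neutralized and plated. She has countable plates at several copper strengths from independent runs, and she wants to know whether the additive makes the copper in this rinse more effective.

Her design answers that question, and she can analyze the counts as they stand.

Order of addition becomes a concern when cells could meet an aldehyde before they meet copper, or when someone wants to declare a compound unable to sensitize at all. Methylglyoxal, for example, increases copper killing of cultured *Mycobacterium tuberculosis* when the two are added together, yet seems to protect when it comes first. An open question about a new aldehyde therefore calls for both pretreatment and simultaneous exposure.

Here, both ingredients leave one bottle in a single application. Neither gets a head start in use, and her coupons reproduce that exposure. A pretreatment arm would describe a different product.

At each copper strength, she should take log10(mixture / cinnamaldehyde only) and subtract log10(copper only / vehicle). A value that is consistently negative across runs indicates more killing than the separate effects predict. She should also compare cinnamaldehyde with vehicle to see whether it kills by itself. She can then report her conclusion for the premixed rinse, this strain and this contact time.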